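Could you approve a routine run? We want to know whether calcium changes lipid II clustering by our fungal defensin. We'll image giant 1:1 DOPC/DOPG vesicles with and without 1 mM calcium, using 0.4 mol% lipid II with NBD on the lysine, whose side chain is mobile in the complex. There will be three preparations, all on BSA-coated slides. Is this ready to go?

Both arms rely on a target that has been modified close to where it may be recognised. Extra bulk there can suppress an interaction, and comparing two conditions won't cancel the error if the signal disappears from both.

Single-molecule researchers face this with proteins that dock in two orientations. A dye combined with a mild mutation can erase one orientation that remains common when the dye is left off.

If your defensin engages the pentapeptide, you could see smooth vesicles in both arms and decide that calcium is irrelevant. The lysine probe can miss clustering altogether, probably because NBD gets in the way. That is known from just one defensin, but mobility doesn't exempt yours: the side chain can move freely while the stem's backbone is locked in place.

So switch to a label at the tail's far end before running. React 0.1 mM omega-azido lipid II with 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol, overnight in the dark at room temperature, and purify on DEAE cellulose. Then confirm both calcium conditions by atomic force microscopy, with and without 1 mol% native lipid II.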